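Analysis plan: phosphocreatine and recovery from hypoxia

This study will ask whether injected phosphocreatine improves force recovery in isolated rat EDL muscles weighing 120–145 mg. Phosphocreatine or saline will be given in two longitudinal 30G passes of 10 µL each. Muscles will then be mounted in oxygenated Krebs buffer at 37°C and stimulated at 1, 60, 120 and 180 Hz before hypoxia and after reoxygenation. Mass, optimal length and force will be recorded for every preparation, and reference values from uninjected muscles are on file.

We will assume that saline muscles start at 70% of our uninjected maximum. The punctures are expected to cause this entire deficit, although needle area alone would predict very little loss. A baseline around 60–65% of normal in the phosphocreatine arm will not by itself be classed as toxicity.

Because support for this assumption is slight, a time-matched pilot will include untreated, needle-only and saline arms. Damage will be assessed at 120 and 180 Hz, as the lower frequencies may not reveal it. The needle-only/untreated ratio will quantify puncture injury, and the saline/needle-only ratio will quantify any fluid effect. The saline/untreated ratio will replace our planning value.

We will proceed if untreated muscles meet our reference values and the two punctured arms agree closely. A marked additional loss with saline will prompt examination of the solution and volume. Pass number, length and direction will remain fixed.

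The primary outcome will be maximal force after reoxygenation divided by the same muscle's post-injection baseline, compared between phosphocreatine and saline. Absolute specific force will also be reported, including for untreated muscles, to show whether any benefit outweighs the cost of delivery.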